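Can a sample be spoiled and still look usable? Apparently the protein EF-Tu can. When it carries dyes that report its shape, freezing and thawing sometimes adds a false signal, of unknown origin, that gets counted as extra compact molecules.

So can Geobacillus spores. The heating that normally primes them to germinate in sugar nearly abolishes that response if they were first purified in ethanol, possibly because ethanol lowers their germination system's heat tolerance. Both samples outlast a routine step that changes their behaviour.

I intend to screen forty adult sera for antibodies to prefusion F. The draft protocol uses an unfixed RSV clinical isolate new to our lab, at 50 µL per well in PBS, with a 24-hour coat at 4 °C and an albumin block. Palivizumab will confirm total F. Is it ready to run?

Here too is an inherited temperature step, which could remove the most delicate feature and leave everything else. Chilling replaces the freezing or heating, and prefusion shape is the behaviour at risk. Losing it would probably make good sera look weak.

So, not yet. Many RSV isolates keep less well at 4 °C than at 20 °C, and a day's chilling can take much of the prefusion signal without touching total F. I'll start with a two-hour coat at 20 °C, use plates at once, and add prefusion-specific AM22 beside palivizumab on each. Refrigeration returns only if triplicate wells stay near baseline for the full 24 hours.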